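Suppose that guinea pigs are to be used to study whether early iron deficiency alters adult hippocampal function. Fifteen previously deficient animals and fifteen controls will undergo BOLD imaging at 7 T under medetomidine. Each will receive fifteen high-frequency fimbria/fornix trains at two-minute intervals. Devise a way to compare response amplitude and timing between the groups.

Begin by noting that the test is also an intervention. An intense stimulus can divide similar subjects into those that recover at once and those that remain altered. Every later measurement inherits the division, and small groups seldom inherit it equally.

Rats offer grounds for suspicion. About half their sessions open with a hippocampal response that far outlasts the train, probably because of afterdischarges, and these sessions have larger late responses. If guinea pigs share this behaviour, a chance shortage of such sessions in the deficient group would be misread as lasting impairment.

The analysis should therefore inspect the first response before forming any mean. Working blind to diet, scale each hippocampal trace to its starting baseline, avoid filtering out slow components, and plot recovery times. Two clusters call for two classes, whereas a uniform pattern should be left whole. The proportion found in rats cannot be assumed.

Next, plot amplitude against train number to find the stable late stretch for this species and spacing. Average it within each animal, and compare diets within class for both amplitude and time to peak. Since deficiency might affect the class itself, accompany these results with the numbers in each class and a comparison of all thirty animals.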